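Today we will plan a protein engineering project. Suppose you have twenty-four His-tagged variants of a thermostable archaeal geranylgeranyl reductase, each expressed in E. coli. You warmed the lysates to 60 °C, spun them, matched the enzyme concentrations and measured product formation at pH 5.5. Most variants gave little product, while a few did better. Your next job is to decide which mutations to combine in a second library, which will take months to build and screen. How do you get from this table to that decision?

Before choosing mutations, ask what the table ranks. You matched concentrations near neutral pH, but you measured activity in acid. This reductase can stay dissolved through heating and then largely precipitate at pH 5.5. Your best variants might simply be those that left the most enzyme in solution, and good catalysts could be among your rejects.

So prepare them again by metal-affinity purification, with no heat step. That is the change that matters most, because reductase prepared this way tolerates the drop in pH.

First, calculate your needs as mg = µM × mL × kDa / 1000. For a 50 kDa protein, 0.3 mL at 30 µM takes 0.45 mg. Budget roughly 7 mL of optimized autoinduction culture per milligram.

Second, lyse in 0.1 M Tris pH 8.0 with 1 mg/mL lysozyme and 0.1 mM PMSF for an hour at 37 °C, and clarify.

Third, capture the enzyme on cobalt resin tips and wash with neutral buffer.

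Fourth, elute in a small volume of 10 mM phosphate, 50 mM NaCl and 25 mM EDTA at pH 7.4. Eluting at pH 5.5 costs you protein. About 240 mM imidazole also works, but test it or desalt, because it can interfere with product derivatization and recovery.

Fifth, acidify as you assemble the reactions. Combine 30 µM enzyme, 100 mM succinate pH 5.5, 200 µM FAD and 500 µM substrate. Start with 65 mM fresh dithionite, check the final pH and incubate for 80 minutes at 37 °C.

Before committing the batch, hold aliquots under those conditions, spin them, and compare supernatants with pellets by SDS-PAGE. Confirm that the parent enzyme converts a known substrate. The case against heating is only qualitative, and nobody has proved the cause, so include your old preparations in this check. Choose mutations once you know you are comparing dissolved enzyme.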